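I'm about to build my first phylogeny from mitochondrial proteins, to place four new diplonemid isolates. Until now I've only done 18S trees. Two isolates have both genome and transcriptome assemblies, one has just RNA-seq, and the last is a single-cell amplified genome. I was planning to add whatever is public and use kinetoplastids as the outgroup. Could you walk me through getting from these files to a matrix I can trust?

Build the matrix from mature transcripts, because diplonemid mitochondrial genes are fragmented, trans-spliced and edited, making genomic translations unreliable.

- Find transcripts by tBLASTn with published diplonemid proteins, verify them against reads, and translate with code 4.
- For the single-cell genome, join modules by homology, coding gaps, junctions and likely edited sites as missing. If little survives, place it with 18S.
- Use public proteins derived from edited mRNA, including for kinetoplastids.
- Align each gene with MAFFT L-INS-i, trim lightly with trimAl, and inspect alignments and gene trees for frameshifts and contaminants.
- Concatenate, then run IQ-TREE partitioned by gene, with ModelFinder and 1,000 ultrafast bootstraps.

Kinetoplastids are long branches, so check that the ingroup relationships hold without them, and also without the single-cell isolate.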